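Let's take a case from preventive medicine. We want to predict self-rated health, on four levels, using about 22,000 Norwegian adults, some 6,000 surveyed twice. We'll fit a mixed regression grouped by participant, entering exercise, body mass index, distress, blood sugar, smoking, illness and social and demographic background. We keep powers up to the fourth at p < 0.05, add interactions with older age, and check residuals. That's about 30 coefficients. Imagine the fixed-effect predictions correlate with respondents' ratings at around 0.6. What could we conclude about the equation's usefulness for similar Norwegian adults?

I start with a person's sense of their own health, which gets compressed into one of four answers. Finer distinctions are left behind, and mood and personal standards come along. Scoring those answers treats the steps as equal, which is only approximate, but that coarseness is already reflected in the 0.6. People who never took part are missing too, which matters little when predicting for adults like those who did.

Next, the model divides each rating among the measured predictors, a participant intercept and a residual. Could someone's own answer leak back into their prediction? It would if the fitted intercepts were included, and that could inflate the correlation considerably. Here only fixed effects are used, so the personal component stays behind, just as it would for a stranger.

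Some noise can still pass into the coefficients, especially when powers are kept by significance. I have about 22,000 independent people for 30 coefficients, though, or over 700 per coefficient. The expected gap in explained variance between these and new people is roughly twice 30 divided by 22,000, times the unexplained 0.64, or about 0.002. Even if selection effectively spent 100 coefficients, I get about 0.006. Pulling the correlation down to just 0.55 would take a loss near 0.06, ten times as much. Fourth powers may behave badly at extreme body mass index or blood sugar, but that concerns few people.

Finally, the predictions are compared with the ratings, and squaring 0.6 tells me that about 36% of the variation has been captured, with 64% left over.

I would conclude that the equation should predict about equally well in similar Norwegian adults, with a correlation still near 0.6. It is useful for estimating average ratings for a given profile and broadly ranking people within the observed ranges, though it will often miss an individual's exact category.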